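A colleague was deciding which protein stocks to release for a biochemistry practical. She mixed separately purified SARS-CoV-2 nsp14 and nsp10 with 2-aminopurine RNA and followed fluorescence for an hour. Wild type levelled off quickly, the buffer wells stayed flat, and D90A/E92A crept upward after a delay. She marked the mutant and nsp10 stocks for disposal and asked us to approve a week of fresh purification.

Keep the stocks for now, because this curve alone cannot establish RNase contamination. D90A/E92A may retain nsp10-dependent activity, although other labs detect none and the disagreement is unexplained.

Test your own material by running mutant alone, nsp10 alone and both together at the original concentrations, against enzyme-free RNA. If one protein produces a comparable rise, suspect contamination and repurify it. If only the pair does, intrinsic catalysis is supported, though wild-type carryover is not excluded. Check for cleavage on a gel before deciding what students should expect.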